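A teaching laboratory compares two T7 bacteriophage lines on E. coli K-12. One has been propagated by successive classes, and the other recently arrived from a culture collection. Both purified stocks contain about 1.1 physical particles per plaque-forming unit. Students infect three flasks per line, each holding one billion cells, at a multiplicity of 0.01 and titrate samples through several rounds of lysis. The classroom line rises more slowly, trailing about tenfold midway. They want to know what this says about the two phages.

The right analysis follows from what each cell receives.

1. Let m be the number of plaque-forming units added per cell. With random adsorption, the fraction of cells infected is 1 − exp(−m), or about 1% at m = 0.01. Later rounds supply the rest of the growth curve.

2. Suppose that each plaque-forming unit is accompanied by r defective interfering particles. They form no plaques, so matching titers does not match r. Their mean dose per cell is r × m.

3. If particles adsorb independently, the fraction of initially infected cells that also receive an interfering particle is f = 1 − exp(−r × m).

4. For a hypothetical passaged stock with r = 10, f is about 63% at m = 0.1, 10% at 0.01 and 1% at 0.001. Coinfected cells release more defective particles, so a handicap can develop even at 0.01. This is why stocks of unknown composition are compared across those three doses, with the lowest as the reference, and why a deficit limited to higher doses points to the stock.

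5. Now apply the particle counts. Of every 1.1 particles in these stocks, one forms a plaque. Even if all the remainder interfered, r could be no more than about 0.1.

6. Substitution gives f ≤ 1 − exp(−0.1 × 0.01), or about 0.1%. That is a tenth of what the hypothetical stock achieves at the lowest dose. Neither inoculum holds enough defective material to explain the gap, so the existing design stands.

7. Proceed as usual. Confirm that each flask received 0.01 × one billion, or ten million, plaque-forming units. Calculate each flask's rise in log titer per unit time over the same interval before the plateau. Compare the three rates from each line, and report their difference with a confidence interval. A clearly lower rate means that the classroom line multiplies more slowly on this host.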